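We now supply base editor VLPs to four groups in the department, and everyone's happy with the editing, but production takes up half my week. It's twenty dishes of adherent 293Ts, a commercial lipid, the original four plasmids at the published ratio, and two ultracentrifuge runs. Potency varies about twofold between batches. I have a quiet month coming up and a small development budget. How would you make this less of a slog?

I'd make large, pooled lots every month or two and drop the ultracentrifuge, which routine cell culture work rarely needs. Spend the quiet month in this order.

1. Split one harvest between your current method and PEG precipitation. Filter through 0.45 µm PES, add PEG 8000 to 8% and NaCl to 0.3 M, chill overnight and spin at 1,600 g for 45 minutes. Test unconcentrated supernatant too, since it may suffice for easy lines.
2. Compare your lipid with PEI MAX in six-well plates at 2, 3 and 4 µg per µg DNA. Keep the plasmid ratio, since it works.
3. Move the winner into a five-layer flask or two, scaling by area. Harvest once at about 48 h.
4. Pool harvests, freeze single-use aliquots at −80 °C in buffer with 5 to 10% sucrose, and titrate a thawed aliquot against a reference lot. Labelling by potency makes twofold variation manageable.

Judge each change by total editing activity recovered per hour of your time, and have each group try the new material before switching. Keep a sucrose cushion spin for animal work or sensitive primary cells. Suspension 293 cells with tangential flow filtration are worthwhile only if demand reaches litres.

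Finally, set fixed order dates and have groups supply their own verified guide plasmids, since every guide needs its own lot.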